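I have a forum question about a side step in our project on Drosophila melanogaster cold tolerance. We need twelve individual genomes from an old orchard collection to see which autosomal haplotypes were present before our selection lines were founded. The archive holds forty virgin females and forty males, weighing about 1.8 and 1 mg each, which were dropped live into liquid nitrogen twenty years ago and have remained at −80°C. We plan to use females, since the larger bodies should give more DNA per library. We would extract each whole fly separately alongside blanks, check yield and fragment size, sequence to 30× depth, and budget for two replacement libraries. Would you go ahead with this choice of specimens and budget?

Sequencing a whole animal as one individual assumes that nearly all the fly DNA in the tube is its own. The obvious way for a female to break that assumption is by storing sperm, which would add traces of her mates' haplotypes. Yours are virgins, so that concern falls away.

Does the larger body really mean more usable DNA? Some of the extra mass is fat and reproductive tissue, so I would not expect yield to scale exactly with weight. Ovarian nurse cells are also polyploid and underreplicate some heterochromatin, which can make coverage uneven there. That matters for repeat copy number, but hardly at all for haplotypes along the autosomal arms. A single adult of either sex normally supplies enough DNA for a low-input short-read library, and males would offer only the Y chromosome as an extra, which you do not need.

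Twenty years of storage would be worrying for pinned specimens or flies kept in warm ethanol. These were frozen alive and held at −80°C, which should preserve DNA very well, and you are already checking fragment size. Gut microbes or Wolbachia may take a share of the reads, but that usually lowers the mapped depth modestly without changing the genotypes, and 30× leaves reasonable room for calling heterozygous sites. Your blanks cover contamination during extraction.

That leaves the numbers. Twelve flies give twenty-four copies of each autosome whichever sex you choose. If they are roughly unrelated, you have about a 92 percent chance of sampling a haplotype present at 10 percent frequency. This suits your aim of seeing which haplotypes were present, since that does not depend on proving that rare ones were absent. Two replacement libraries are a sensible allowance for material this well preserved, and twenty-eight spare females mean that a poor extraction can be replaced before you pay for its library.

Yes, I would go ahead with the females and the budget as described. I am confident in the choice and see nothing that needs adding.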